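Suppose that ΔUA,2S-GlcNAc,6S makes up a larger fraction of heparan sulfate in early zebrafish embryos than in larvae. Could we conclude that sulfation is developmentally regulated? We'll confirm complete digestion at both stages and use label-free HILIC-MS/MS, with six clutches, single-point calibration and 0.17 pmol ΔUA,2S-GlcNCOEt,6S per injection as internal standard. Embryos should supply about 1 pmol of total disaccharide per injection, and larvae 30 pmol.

Unequal digestion would be a reviewer's first objection, but you will have excluded it. Your groups also differ in quantity while sharing one dose of a reference much like the analyte. A small fixed contribution looms larger in the poorer sample, so a difference in amount can pass for a difference in makeup.

With thirty times less material, the embryos would gain most from any ΔUA,2S-GlcNAc,6S signal supplied by the standard. That alone could produce your developmental trend.

This analogue can set the floor for precisely that disaccharide, at around 0.25 pmol, some tenfold above what the others need. It probably carries an N-acetyl impurity, though that remains unproven. Measure replicate blanks containing only the spike, before any strong calibrant, and subtract their area ratio from both sample and calibrant ratios. Then dilute a larval digest thirtyfold, keeping the final spike unchanged. If its uncorrected profile turns embryonic, suspect background. Claim a stage difference only if it survives at matched input, clearly above the spiked blank.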